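Joining one molecule to another adds bulk, charge or stickiness, and can change what the carrier binds. Immunologists meet this when they couple a particular short peptide to a targeting antibody. The peptide binds mouse dendritic cells through an unknown partner, so the product stains even cells lacking the antibody's receptor. Knowing the carrier alone does not predict the combination.

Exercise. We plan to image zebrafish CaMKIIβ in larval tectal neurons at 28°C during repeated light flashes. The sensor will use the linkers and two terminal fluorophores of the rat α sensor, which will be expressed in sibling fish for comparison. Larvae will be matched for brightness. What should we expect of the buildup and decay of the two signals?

Solution. The kinase, like the antibody, is a carrier, and its fluorophores are cargo whose effects must be measured. The likely fault differs, however. The peptide adds a contact, which competition can expose, whereas these tags may remove contacts between subunits, which calls for sizing. Because sustained CaMKII activity depends on phosphorylation between neighbours, poor assembly should give less buildup and faster decay, easily mistaken for a specialization of the fish isoform.

Treat that outcome as a suspicion. The design preserves mammalian α holoenzymes and apparently disrupts β in lysate, but the fish protein needs its own test. Before interpreting amplitude or decay, run HEK293 lysates of both sensors through fluorescence-detection size-exclusion chromatography beside singly tagged versions. Assembled sensors should elute near their references. If later peaks are prominent and a denaturing gel shows intact protein, alter the linkers or coexpress untagged subunits, then repeat the sizing and the flash series.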